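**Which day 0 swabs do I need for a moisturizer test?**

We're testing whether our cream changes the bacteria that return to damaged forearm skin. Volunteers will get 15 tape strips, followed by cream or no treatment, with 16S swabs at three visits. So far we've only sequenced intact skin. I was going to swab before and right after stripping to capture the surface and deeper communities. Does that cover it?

**Best answer:** Your second swab could contain little except contaminants, making both treatments look far from recovered. On the buttock, bacterial DNA becomes undetectable around 15 strips, so the deep baseline belongs around 10. Labs get mixed results and forearms may differ, so try 0, 5, 10 and 15 strips first and pick the deepest level whose 16S qPCR signal reliably beats blank swabs. Give each baseline depth its own patch on one arm. On the other, wound a separate patch for every treatment and visit, then compare each against that person's surface and deep baselines.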